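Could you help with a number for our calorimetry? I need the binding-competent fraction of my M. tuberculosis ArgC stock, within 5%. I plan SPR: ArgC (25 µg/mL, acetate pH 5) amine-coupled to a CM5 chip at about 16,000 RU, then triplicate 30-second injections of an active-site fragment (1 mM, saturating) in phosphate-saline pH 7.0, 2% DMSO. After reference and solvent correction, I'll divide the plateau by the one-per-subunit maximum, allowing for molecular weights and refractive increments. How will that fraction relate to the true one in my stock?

The calculation divides fragment bound by the capacity expected from all immobilized protein. It therefore measures the competent fraction on the chip, which matches the stock only if immobilization preserves essentially every working site.

That is unlikely here. ArgC is diluted into pH 5 buffer, concentrated in charged dextran, attached through randomly placed amines and usually blocked with concentrated ethanolamine. Acid exposure can disturb folding or subunit assembly, while attachment can obstruct a site or restrict movements needed for binding. Affected subunits still count fully towards the 16,000 RU. Losing just one site in twenty uses up the whole tolerance, and losses of tens of percent are ordinary for amine coupling.

The dense surface adds crowding and uncertainty in converting response to mass, though this is probably secondary. Signal size is adequate: a 200 Da fragment on a subunit of roughly 38 kDa would give about 85 RU at full occupancy. Saturation, solvent correction and close triplicates can thus give a precise number without revealing the coupling loss.

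The SPR fraction will most likely underestimate the stock's competent fraction by an unknown amount well beyond 5%, making it at best a rough lower bound. Using it to correct the cell concentration would inflate the calorimetric stoichiometry. Instead, titrate the stock in solution by ITC with an accurately quantified active-site ligand of known stoichiometry, at a site concentration at least roughly 20 to 50 times Kd. With total protein measured carefully, ideally by amino acid analysis, the fitted n per subunit gives the fraction.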